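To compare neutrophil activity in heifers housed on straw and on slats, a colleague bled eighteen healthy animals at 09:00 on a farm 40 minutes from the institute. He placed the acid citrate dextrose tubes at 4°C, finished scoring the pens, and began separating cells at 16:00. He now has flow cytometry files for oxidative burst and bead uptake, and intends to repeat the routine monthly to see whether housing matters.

Seven hours is too long, however cold the blood. Bovine neutrophil viability is typically around 90% for the first three hours but slips to about 80% by six, when the burst also weakens. EDTA would do no better. His files therefore mix housing effects with storage damage.

He should score pens first, bleed last at a fixed time after feeding, and begin separation within three hours of the first tube. Driving and 50 spare minutes for handling leave 90 for bleeding. This limit is approximate, so he should test it against immediately processed duplicates with annexin V and propidium iodide.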